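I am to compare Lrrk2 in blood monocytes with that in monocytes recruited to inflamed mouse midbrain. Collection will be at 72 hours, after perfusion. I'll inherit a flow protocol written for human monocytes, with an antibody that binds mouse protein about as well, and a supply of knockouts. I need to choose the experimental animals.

What stops me is that the method earned its reputation on a different target. A weaker one can be entirely real and still never clear the detection floor. Lymph vessels behave like this: a pressure gradient that quiets contractions in short segments rarely affects healthy long ones, probably because it generates too little shear.

My long segments would be ordinary mice. Their cultured macrophages have around 20% of the human amount of LRRK2. That is probably why wild-type cells can stain like knockouts despite a good antibody, and I might wrongly decide that recruitment changes nothing.

So I won't rely on wild types or shop for clones. I'll order JAX 012466, BAC transgenics with extra unmutated mouse Lrrk2 under its own promoter, giving macrophages roughly human levels. I'll optimise on spleen, run knockouts every time, and add a few littermates to test endogenous detection. For blood and brain separately, I'll subtract the corresponding knockout median, and label every figure as overexpression.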